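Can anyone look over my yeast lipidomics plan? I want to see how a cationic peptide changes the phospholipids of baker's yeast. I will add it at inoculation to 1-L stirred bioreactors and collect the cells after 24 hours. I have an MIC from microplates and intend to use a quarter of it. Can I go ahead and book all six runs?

Check growth in the reactor first, because plate potency may not transfer. The antifungal protein AfpB prevents growth of a Penicillium digitatum strain in shaken flasks at just MIC/16. Your peptide may show no such gap, but six empty harvests would be expensive.

With one peptide batch and inoculum, run a plate MIC alongside untreated, MIC/4, MIC/32 and MIC/256 reactor cultures. Weigh the cells at 24 hours. Keep MIC/4 if it yields enough. Otherwise, provided the control grows normally, try replicated halvings from the lowest dose that yielded too little. Book the six runs at a dose that supplies your extraction.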